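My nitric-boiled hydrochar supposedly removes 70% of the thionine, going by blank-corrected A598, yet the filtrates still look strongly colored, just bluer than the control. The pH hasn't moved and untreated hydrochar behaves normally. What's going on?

Your hydrochar is probably shedding soluble oxidation products that bind thionine and shift its absorption away from 598 nm. Dissolved dye then counts as removed, and blank subtraction cannot correct it, so do not report the 70% yet.

Add thionine to a char-only filtrate and scan from 400 to 800 nm alongside a real filtrate and the dye control. There are three possibilities, likeliest first:

1. An immediate shift suggests complexation by humic-like fragments. Wash the char with 0.1 M sodium bicarbonate until the washes are nearly colorless, then with dilute HCl and water. Avoid strong alkali, which can dissolve much of an oxidized hydrochar.
2. If spinning at about 16,000 g for 20 minutes gives a blue pellet, dye-coated fines are passing your filter. Add that spin to the routine.
3. A slowly developing change suggests reaction with residual nitrite or oxidant. Check with a nitrite strip and wash further.

Rerun once dye added to an overnight char extract gives the normal peak and about 95 to 105% recovery, giving the untreated char the same washes.

If the leaching never stops, remake the char with a cooler or shorter oxidation, or dilute filtrates with an equal volume of ethanol to weaken the complex and read against matched standards, provided a spike recovers properly. Otherwise, use HPLC, again checking recovery. Simply reading at the new maximum is no fix, because free and complexed dye may absorb differently.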